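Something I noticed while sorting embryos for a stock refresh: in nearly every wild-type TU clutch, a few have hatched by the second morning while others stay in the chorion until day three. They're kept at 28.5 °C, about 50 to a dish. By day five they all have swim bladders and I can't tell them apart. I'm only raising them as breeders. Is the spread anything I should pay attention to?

No, that spread is normal. Zebrafish at 28.5 °C usually hatch between about 48 and 72 hours after fertilization, and siblings in the same dish routinely come out a day or so apart, with a few on the early side.

Hatching is a poor marker of developmental stage. It depends on when the hatching enzyme has softened the chorion enough and when the embryo wriggles hard enough to break it, and even moving or pipetting the dish can free a few. Those still inside keep developing at the same pace, which is why you can't tell them apart later. Inflated swim bladders across the clutch by day five are a much better sign of health, and your temperature and density are both standard.

I'd raise early and late hatchers together without selecting for either. Just remove dead embryos and shed chorions, refresh the medium, and start feeding at around day five. For a stock refresh, your effort is better spent taking similar numbers from as many pairs as practical, ideally ten or more, so that one or two big clutches don't dominate the next generation.

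If you ever bleach the eggs before they go into the nursery, expect some to need help hatching, because bleach toughens the chorion. Any still inside on day three can be freed with fine forceps.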